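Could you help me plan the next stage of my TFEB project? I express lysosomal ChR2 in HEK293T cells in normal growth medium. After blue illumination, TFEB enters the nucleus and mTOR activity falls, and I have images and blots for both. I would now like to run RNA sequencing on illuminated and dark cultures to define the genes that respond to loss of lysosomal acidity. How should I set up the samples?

Establish which way the pH moves before you sequence anything. With V-ATPase active, ChR2 initially acidifies these lysosomes despite conducting protons. It alkalinises them only when the pump is blocked. It still inhibits mTOR and moves TFEB, so your results do not demonstrate lost acidity.

First, load your cells with 10 µg/ml pHrodo Red dextran for six hours, chase for one, and stimulate at 488 nm. Divide background-subtracted fluorescence by its prestimulation value. Brightening over roughly one to three minutes means acidification, and reversal under bafilomycin A1 implicates V-ATPase.

Next, build your alkalinisation samples around the chloride pump NpHR3.0, targeted to lysosomes. Stimulate at 594 nm and confirm that coexpressed lysosomal pHluorin brightens under dim 488 nm imaging. For longer exposures, use 80 ms yellow pulses at 5 Hz and about 2 mW/cm², for up to six hours.

Check pH at harvest and stain for TFEB, because neither the shift's duration nor NpHR3.0's effect on TFEB is established. Sequence dark and illuminated nonconducting-opsin controls too. Even then, some genes may be responding to chloride or voltage.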